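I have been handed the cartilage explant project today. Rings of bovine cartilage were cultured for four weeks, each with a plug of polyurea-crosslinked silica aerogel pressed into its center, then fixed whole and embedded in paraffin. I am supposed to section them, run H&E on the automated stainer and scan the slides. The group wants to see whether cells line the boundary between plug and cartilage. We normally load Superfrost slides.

I need those plugs to stay put. This aerogel should section, but it readily drops off Superfrost early in staining, and I have no reason to think explants will be spared. I would be scanning empty rings, possibly stripped of the boundary cells. Silane and poly-L-lysine share the problem.

I will mount on egg albumin-coated glass, which can hold it through H&E and coverslipping. The evidence is sparse, so I will first run one spare section and some plain aerogel through our stainer, checking for the material before dewaxing and after coverslipping.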